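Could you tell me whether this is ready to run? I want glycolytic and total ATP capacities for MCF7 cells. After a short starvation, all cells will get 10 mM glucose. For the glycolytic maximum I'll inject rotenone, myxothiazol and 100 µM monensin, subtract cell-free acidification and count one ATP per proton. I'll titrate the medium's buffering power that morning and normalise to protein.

People usually ask first about buffering, but your titration takes care of it. My question concerns the step where a bulk measurement becomes an amount of one thing. Whatever else is in the bulk comes along and raises the answer. Chemists meet this when extracting drugs into detergent: at high salt, water can remain underneath after the top is poured off, and their "extract" volume is reproducibly too large.

Your bulk measurement is acidification. If some of it isn't glycolytic, both capacities will be too high, however well the replicates agree.

It needs one addition before you run it. With this protocol, cells given no sugar still appear to have about 15–18% of the glucose capacity, and nobody has established why. Set aside wells for glutamine alone and pyruvate alone, keeping starvation, injections and timing the same. Process them exactly like the glucose wells and report their apparent capacities. Then, within each experiment, work out both of your capacities with and without that floor. Present the gap as possible overstatement, because subtraction hasn't been validated as a correction.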